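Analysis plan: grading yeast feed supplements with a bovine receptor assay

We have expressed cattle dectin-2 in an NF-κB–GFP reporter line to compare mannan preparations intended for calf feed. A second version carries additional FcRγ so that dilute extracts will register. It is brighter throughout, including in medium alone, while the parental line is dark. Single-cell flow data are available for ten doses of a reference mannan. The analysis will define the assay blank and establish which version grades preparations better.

First, grow the FcRγ-supplemented cells for 48 hours in 25 mM mannose, 25 mM galactose or plain medium, then read GFP after a 16-hour mock stimulation. The long exposure lets existing GFP clear. Medium alone cannot be assumed to give resting cells, because the sensitized receptor probably detects the culture's own glycans.

A decrease confined to mannose will count as support, provided mannose spares an unrelated response such as dectin-1 signaling. Evidence for this explanation comes from one engineered line, so we will confirm that the bovine receptor binds mannose and not galactose. We will not assign the ligand to cells or serum, or label residual fluorescence spontaneous.

Second, we will choose between versions by channel capacity, since added adaptor can raise brightness and lower EC50 while blurring doses together. Using about 100,000 cells per version, we will bin GFP and maximize H(dose) + H(GFP) − H(dose, GFP) over dose probabilities, where H = −Σp log₂p. Estimates at several sample sizes N will be extrapolated to 1/N = 0, using bin counts where capacity plateaus and shuffled labels give almost zero.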